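Neuroanatomists reasonably assume that a well-filled neuron reveals its full extent. In flies, however, a genetic line used for labelling can apparently shorten the branches it displays, possibly by harming the cell. Only an independent label or electron microscopy can establish the normal reach. Seeing a living structure clearly does not show that it has been left unchanged.

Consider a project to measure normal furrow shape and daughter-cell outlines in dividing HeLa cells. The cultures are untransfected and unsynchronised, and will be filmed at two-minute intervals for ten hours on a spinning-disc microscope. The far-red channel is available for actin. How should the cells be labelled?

Any actin stain will spend hours bound to the machinery of division, and whatever it changes will enter the description of normal cells. The stain corresponds to the fly line, and the cell outline to the branches. Here, though, the known distortion adds bulges, so outlines would seem too irregular.

The familiar choice, SiR-actin, shows furrows poorly and can cause blebs and aggregates at only 100 nM for six hours, probably through filament stabilisation. With verapamil, blebs can appear within an hour. Choose SiR-XActin, a weaker binder that labels HeLa cells evenly and allows normal division. Add 1 µM about two hours before filming, without verapamil, and leave it in the medium. For an independent view, compare stained and solvent-only cells in transmitted light throughout a twelve-hour pilot, scoring shape as well as division time.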